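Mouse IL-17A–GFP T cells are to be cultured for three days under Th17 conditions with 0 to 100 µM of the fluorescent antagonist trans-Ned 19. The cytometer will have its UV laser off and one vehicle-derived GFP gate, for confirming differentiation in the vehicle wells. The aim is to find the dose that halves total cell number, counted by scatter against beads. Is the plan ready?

A fluorescent treatment combined with an untreated reference invites caution, since light from an additive is booked to whichever reporter shares its detector. Trans-Ned 19 can indeed appear in the GFP channel without UV, pushing negative cells over a vehicle gate and imitating dose-dependent induction. A comparison of reporter frequencies would need a gate for each dose, set on GFP-negative cells given that dose.

That shift may well occur here, but it never enters the answer. Cells are counted by scatter, whichever side of the GFP gate they fall. The only wells judged by GFP contain no drug.

The plan can run as written. Add equal numbers of beads to equal culture volumes, calculate cells per well, and plot the totals relative to vehicle against dose.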